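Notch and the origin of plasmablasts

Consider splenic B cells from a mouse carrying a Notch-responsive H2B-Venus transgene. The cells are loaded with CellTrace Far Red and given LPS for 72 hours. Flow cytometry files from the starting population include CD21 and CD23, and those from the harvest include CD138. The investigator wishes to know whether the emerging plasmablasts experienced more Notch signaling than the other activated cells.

Doubling the fluorescence once for every division seems to recover the original signal, but it can understate signaling in the very cells that differentiate. Roughly half of marginal zone cells are dim at the outset, although they express abundant Hes1, and their higher Irf4 and Blimp1 suggest priming. Differentiation may also hasten reporter loss.

Begin with each starting subset's histogram. Where there are two peaks, gate at the valley and report the dim percentage and bright median separately.

The decisive comparison comes at harvest. Take a single division peak, split it into CD138 bins, and calculate the Venus-low fraction in each. Expect this fraction to climb with CD138, a trend that division number cannot explain. Assay Hes1 or Dtx1 in bright and dim cells before calling either unsignaled, remembering that these genes have other regulators.

These patterns are correlations from one reporter line, and no removal mechanism is established. To test for extra loss, grow bright and dim founders apart and compare background-subtracted fluorescence with F0/2^n, the starting signal halved over n divisions. Use only generations predicted to exceed background.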